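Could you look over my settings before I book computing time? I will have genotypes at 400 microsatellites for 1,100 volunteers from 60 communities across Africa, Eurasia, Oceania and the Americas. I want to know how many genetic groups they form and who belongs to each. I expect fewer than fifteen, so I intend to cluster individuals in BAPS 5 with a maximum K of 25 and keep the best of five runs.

Change the plan, because those settings can cost you about half the groups. On large, worldwide human microsatellite panels, BAPS 5 misses better-scoring partitions at modest ceilings, and getting an answer below 25 is no reassurance.

Begin by treating each community as one unit. Cluster the 60 units ten times at K = 30, then save the best partition and its log marginal likelihood (logML). That partition is also a valid way to divide your volunteers, so it sets a score that the individual search ought to reach. Keep the volunteers, loci, model and default uniform prior identical throughout.

Next, let individuals move, since reassigning them can improve the result. If your implementation permits it, launch that search from the saved partition with K = 30. If it does not, put the ceiling in the high hundreds, beyond half your sample size if needed.

Book enough time for those larger runs, and accept a result only when its logML is at least as high as the community score, however many new groups have appeared.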